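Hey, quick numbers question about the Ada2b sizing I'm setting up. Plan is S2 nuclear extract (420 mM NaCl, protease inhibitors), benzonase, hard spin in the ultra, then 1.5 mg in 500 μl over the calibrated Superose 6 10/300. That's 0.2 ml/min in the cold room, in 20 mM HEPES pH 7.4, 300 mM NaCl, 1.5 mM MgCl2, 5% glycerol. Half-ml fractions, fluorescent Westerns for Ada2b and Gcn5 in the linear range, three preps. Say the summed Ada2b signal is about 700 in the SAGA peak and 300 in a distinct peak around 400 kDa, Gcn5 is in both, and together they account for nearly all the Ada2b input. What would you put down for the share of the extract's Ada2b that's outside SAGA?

The arithmetic is 300 out of 1,000, and with linear detection and nearly complete recovery, there is little room for a hidden pool to change it.

The main question is whether SAGA sheds its Ada2b–Gcn5 module on the column, creating the smaller species. At 0.2 ml/min, these complexes spend roughly an hour or a little more separating. Material released throughout that time would travel partly as SAGA and partly as the smaller complex, producing a smear between the two positions. A distinct peak holding 30% of the signal instead requires the species to be present at loading, or to form almost immediately and then stop forming. Such a burst is unlikely, since the sample moves from 420 mM salt into a milder, cold, buffered solution with glycerol and is diluted only modestly. Any release during extraction would already be part of the extract's composition, so it would matter only for a claim about living cells.

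The figure to record is about 30% of the extract's Ada2b outside SAGA, eluting with Gcn5 at an apparent size of around 400 kDa, with the remaining 70% in the SAGA peak.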